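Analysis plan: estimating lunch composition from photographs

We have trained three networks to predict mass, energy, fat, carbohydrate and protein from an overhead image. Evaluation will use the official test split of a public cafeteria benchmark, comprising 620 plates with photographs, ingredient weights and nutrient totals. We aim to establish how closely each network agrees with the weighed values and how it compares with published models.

Reference values arise when staff record each ingredient's weight, multiply it by tabulated nutrient contents and add the results. One mistyped weight therefore enters several targets. Gross mistakes in under 1% of plates can widen agreement limits as much as tenfold, so direct scoring could mainly measure data entry.

Before viewing predictions, we will tabulate quartiles, standard deviations and extremes for every target and split, flagging physically impossible servings. We will also compare each ingredient with its usual portions and verify the sums, since a believable total can conceal a corrupt component.

Flagged plates will be checked against their photographs. Weights will be amended only on independent evidence, with mass and all nutrients then recomputed. Genuine large servings will stay, irreparable records will leave the corrected set, and every decision will be logged.

Identical predictions will be scored against both label sets. With d = prediction − reference, we will report mean absolute error, mean(|d|), and Bland–Altman limits, mean(d) ± 1.96 × SD(d), alongside counts of amendments and exclusions. Original labels provide comparability, while corrected labels better reflect accuracy. A clean audit will require only one evaluation.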